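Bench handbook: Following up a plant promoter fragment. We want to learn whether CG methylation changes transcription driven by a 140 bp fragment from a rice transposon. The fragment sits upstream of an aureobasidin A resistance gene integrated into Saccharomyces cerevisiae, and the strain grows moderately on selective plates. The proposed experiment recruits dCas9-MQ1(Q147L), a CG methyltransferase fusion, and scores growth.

1. Go ahead with the methyltransferase as your only editor, comparing targeting and scrambled guides. A demethylase is needed when the host may methylate a reporter first and hide the effect of adding more, as in agroinfiltrated Nicotiana benthamiana. This reporter is in budding yeast, which has no DNA methylation of its own, so there is nothing to remove.

2. Give each guide its own transformation, and include one at the fragment's center. Editing may reach only nearby cytosines.

3. Repeat with catalytically dead MQ1, since a bound protein can alter transcription without methylating anything.

4. Spot matched dilutions of at least eight colonies per construct with and without aureobasidin A. This separates resistance from colony variation and general sickness. Better selective growth that requires both targeting and active enzyme indicates activation, while poorer growth indicates repression.

5. Check that methylation inhibitors reverse any effect, and confirm editing by bisulfite sequencing. Unchanged growth says little if editing failed.

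6. Limit negative conclusions to yeast, because it lacks the plant proteins that might read the mark.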